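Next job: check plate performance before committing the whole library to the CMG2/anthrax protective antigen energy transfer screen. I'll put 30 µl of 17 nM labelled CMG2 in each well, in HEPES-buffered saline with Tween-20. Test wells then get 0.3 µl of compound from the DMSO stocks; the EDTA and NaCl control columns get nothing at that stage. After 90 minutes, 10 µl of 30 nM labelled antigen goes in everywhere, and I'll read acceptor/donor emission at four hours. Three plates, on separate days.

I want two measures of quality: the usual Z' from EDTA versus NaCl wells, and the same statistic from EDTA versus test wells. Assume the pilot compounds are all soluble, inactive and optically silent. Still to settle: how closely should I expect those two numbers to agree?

The main difference between your test and NaCl wells is DMSO, which could weaken binding or alter dye emission. However, 0.3 µl in about 40 µl is only 0.75%, or 1% during preincubation. That rarely disturbs a folded protein, and your final concentrations, about 13 nM CMG2 and 7.5 nM antigen, are well above the roughly subnanomolar dissociation constant with divalent metal present. Even a twofold affinity loss would barely change occupancy. A uniform fluorescence shift also has little leverage: starting from a Z' of 0.8, losing 10% of the window at unchanged scatter only takes you to 0.78.

The extra transfer could also add scatter. Doubling the combined standard deviations would take 0.8 to 0.6, but the entire addition is under 1% of the well volume, and the emission ratio largely cancels volume differences. With soluble, inactive, optically silent compounds, there is little else to broaden the distribution.

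Expect the two numbers to agree closely, roughly within 0.05 to 0.1 for a well-performing assay. The test-well value may be slightly lower because those wells sample more of the plate. Run the three plates as planned.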